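**Mild neuropathy can take minutes to show in tail suspension**

In ten-week-old C57BL/6J mice heterozygous for a mutation that increases the myelin protein L-MPZ, abnormal hindlimb posture emerges late in tail suspension. These mice have mild peripheral neuropathy, with slowed nerve conduction and abnormal myelin. They tend to keep their hindlimbs spread at 1–2 minutes, then gradually close them, and have narrower angles than wild types at 4–5 minutes. Most wild types stay spread for six minutes. A brief clasping test of about 30 seconds would therefore probably record these mutants as normal.

When you expect a subtle phenotype, the following longer test is workable, although its advantage over brief scoring isn't established by direct comparison.

With ethical approval for the duration, film each mutant and wild-type littermate during six continuous minutes of suspension, stopping for distress. Measure the angle between the hindlimbs at 1–2 minutes and at 4–5 minutes. As sensible precautions, fix your landmarks and frame selection beforehand, make the late angle your primary outcome, and score blind to genotype. Compare genotypes as groups within each window, because no cutoff for individual mice is established.

To check whether your line needs the full duration, score both clasping and the same angle in the first 30 seconds of these videos. If mutants differ from wild types only later, keep the long test. If they differ clearly from the start, a brief test using the measure that separates them suffices. If they never differ, report a negative test without excluding neuropathy. This shows whether brief testing misses a difference, but not why the limbs close.

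Mild motor impairment is the likely cause of late closure, given the neuropathy and the sustained spread of wild types. However, mice also become immobile during long suspensions, so more passive hanging remains possible. Corroborate a late difference with motor nerve conduction and a rotarod test (20 rpm, three five-minute trials). Deficits there support a motor cause without excluding passive hanging.

These time windows are known for one model, at one age, on one background. It isn't established that they carry over to other mice. The more severely affected homozygotes keep their hindlimbs closed throughout.

Prolonged suspension costs time and stresses the animals. Use the brief test for a genotype that closes its hindlimbs immediately while wild types stay spread. Skip the long test when conduction or histology has already established neuropathy and only its presence matters. If you suspect mild neuropathy and the mice look normal at 30 seconds, run the full six minutes before recording their posture as normal.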